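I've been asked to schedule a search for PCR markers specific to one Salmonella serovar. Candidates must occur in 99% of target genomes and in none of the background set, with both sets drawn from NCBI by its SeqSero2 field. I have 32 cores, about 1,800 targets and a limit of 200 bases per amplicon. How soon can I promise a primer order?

The date depends on when the two sets are final, and at present their membership comes from software output that I haven't reproduced. Inherited classifications can change when recomputed, even by the same program. If the changes concentrate in one group, any rule demanding near unanimity is at that group's mercy.

My rule tolerates 1% of targets lacking a marker. Yet stored and local SeqSero2 calls can differ for around 5%, largely towards one serovar with another phase 1 flagellin. That is unexplained, and my serovar's rate may differ. But with anything like it, I would discard the most specific markers and keep those that also detect the relative.

I can't treat the downloaded calls as though I had made them, so the schedule needs a typing stage. I'll run SeqSero2, bettercallsal and SISTR on both sets, put probable mixtures aside, and group conflicts by antigen. Taking SISTR's cgMLST label as the casting vote would be quick, but it can give an antigenically different neighbour the target's name. Instead I'll build a tree of each disputed locus, with confirmed references and undisputed isolates, and cluster allele profiles and gene content separately.

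A group moves to the background when local calls, tree and clusters agree that it belongs there. If only genome similarity argues for moving it, I'll search with and without it. I'll give an order date once the local calls show how many groups need trees.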